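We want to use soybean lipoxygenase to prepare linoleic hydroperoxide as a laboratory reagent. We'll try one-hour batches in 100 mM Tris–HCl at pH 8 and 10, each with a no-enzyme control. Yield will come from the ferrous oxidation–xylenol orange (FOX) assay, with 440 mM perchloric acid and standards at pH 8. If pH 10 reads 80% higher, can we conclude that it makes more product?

Spontaneous oxidation of linoleate is the obvious worry, but your controls let you subtract it. I'm more concerned that a calibration made in one solution is being applied to another. Whenever the surrounding liquid affects an assay's sensitivity, a change of liquid can pass for a change in amount.

Your pH 10 batch would be judged against pH 8 standards, and its yield would probably be overstated. An apparent 80% gain could even conceal a small loss, and you would scale up the poorer recipe.

FOX responds to the sample's buffer and pH despite all that acid. Cumene hydroperoxide gives about twice the signal in Tris at pH 10 as at pH 8, though nobody knows why. Your product's factor may differ, so prepare linoleic hydroperoxide standards and a blank at each pH, from the buffer batches used for synthesis. Divide each control-corrected reading by its own slope, and then compare yields.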